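A model with one part wrongly fixed passes the error to its remaining estimates.

In MRI measurements of brain blood flow, the fluid around the brain is usually assigned zero signal. Magnetically labelled water does reach it, however, so neighbouring grey matter receives the credit and its flow is inflated.

In protein droplets, researchers often assume one relaxation process and read its duration from where the elastic and viscous responses cross. If a faster process contributes appreciably, the reported network rearrangement time can be far too short.

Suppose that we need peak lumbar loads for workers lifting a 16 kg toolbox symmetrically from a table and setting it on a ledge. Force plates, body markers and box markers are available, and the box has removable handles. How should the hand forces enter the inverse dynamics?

Calculating them from mass would also fix a contribution at zero, and so misassign it. The furniture's support, like the fluid's signal or the faster process, would go unrepresented, and the spine would inherit its share.

Such forces are unreliable in the first and last quarters of handling. Peaks can be up to about 25% high and displaced towards pickup or placement, although findings vary between laboratories.

Here the missing part is best measured. Fit six-axis handle load cells and apply their readings without adding box mass. Failing that, check that the maximum vertical pelvis residual, the model's artificial balancing force, stays below 5% of peak net external force. Averages can conceal a failure.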